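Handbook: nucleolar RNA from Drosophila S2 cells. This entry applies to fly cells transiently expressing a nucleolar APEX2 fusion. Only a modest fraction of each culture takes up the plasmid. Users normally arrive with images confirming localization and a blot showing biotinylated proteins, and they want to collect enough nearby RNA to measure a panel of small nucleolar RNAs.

1. Prepare medium containing 5 mM biotin-aniline. With few expressing cells, the conventional 0.5 mM sacrifices yield you need. Avoid concentrating biotin-phenol instead, however good its blot looks, because it brings down substantially more off-target RNA.
2. Include a 0.5 mM biotin-aniline culture and a probe-only viability check. Evidence that the higher dose stays specific and well tolerated comes from human HEK293T cells, so verify both in fly cells.
3. Load for 30 minutes, using the normal S2 growth temperature because 37°C causes heat shock.
4. Apply 1 mM peroxide for 10 seconds, then halt the reaction with three changes of 10 mM ascorbate, 10 mM azide and 5 mM Trolox. The reaction is toxic, so extract immediately, before DNase treatment and streptavidin capture.
5. Assay equal cDNA fractions by qPCR. Percent recovery is 100 × k × 2^(Ct_input − Ct_enriched), where k = (input mass reverse transcribed ÷ pulldown mass) ÷ fraction of eluate reverse transcribed.
6. Adopt 5 mM if nucleolar recovery improves and its ratio to mitochondrial transcript recovery holds. Yield alone cannot reveal stray labeling.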